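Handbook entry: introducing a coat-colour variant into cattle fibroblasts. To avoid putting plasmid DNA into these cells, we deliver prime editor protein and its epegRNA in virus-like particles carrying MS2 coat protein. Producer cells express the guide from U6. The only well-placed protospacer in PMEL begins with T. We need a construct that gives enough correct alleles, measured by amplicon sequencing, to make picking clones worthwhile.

1. Use the 20 bases directly upstream of the PAM, keeping the T. Do not prepend the customary G. Particles supply little guide and only briefly, and at some sites that overhang cuts editing to between a third and a fifth.
2. Build a second spacer from G plus positions 2–20. U6 may transcribe it better, and neither design always wins.
3. Sequence the promoter junctions, because software, overhangs or the vector can restore the unwanted base.
4. Put a single MS2 hairpin in scaffold stem-loop 2, as more can lower editing. Add nearby silent changes where feasible to evade mismatch repair.
5. Prepare both variants alongside a 21-nucleotide comparator. The evidence rests on a few targets in cultured cells, so this locus needs its own check.
6. Treat replicate wells with matched particle dilutions and sequence around day three. Divide indel-free correct reads by all aligned reads. Choose the winner at doses below the plateau, because saturation conceals differences.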